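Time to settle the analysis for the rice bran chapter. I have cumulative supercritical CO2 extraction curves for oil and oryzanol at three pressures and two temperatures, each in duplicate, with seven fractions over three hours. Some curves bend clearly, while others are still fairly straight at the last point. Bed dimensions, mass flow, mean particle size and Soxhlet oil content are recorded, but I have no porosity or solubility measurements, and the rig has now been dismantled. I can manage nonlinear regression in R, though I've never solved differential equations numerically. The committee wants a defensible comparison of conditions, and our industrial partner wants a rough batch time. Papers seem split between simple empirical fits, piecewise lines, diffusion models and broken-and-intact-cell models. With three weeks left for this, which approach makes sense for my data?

I'd use piecewise lines, supported by direct comparisons of measured yields. That gives you extraction rates and a batch time without porosity, solubility or differential equations. Broken-and-intact-cell parameters would be poorly determined by seven points, especially on straight curves, and diffusion models suit only the falling-rate portion.

Plot yield against both time and CO2 mass per mass of bran. Fit each run with a line through the origin and, where it clearly bends, two joined lines, using nls or segmented in R. Three segments would overfit. Report the initial slope and, where supported, the breakpoint and later slope. For straight curves, state that no transition was reached within 180 minutes. Call the initial slope against CO2 mass an apparent loading, since you haven't demonstrated saturation.

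For the committee, compare initial slope and three-hour yield for oil and oryzanol by two-way ANOVA on pressure and temperature. Use one value per run, because cumulative points aren't independent. Twelve runs leave six residual degrees of freedom with the interaction, so show both duplicates and confidence intervals. Plotting slopes against CO2 density, available from NIST, will help explain the temperature effects.

For the partner, interpolate the time to a common target, such as 80% of Soxhlet oil, and report "not reached in three hours" where a run fell short, since more time may not get it there. Give the corresponding CO2 to feed ratio, and note that the estimate assumes the same particle size and flow per kilogram of bran, and excludes turnaround.

If the bends are smooth, a single exponential is a good alternative for oil, provided the residuals look reasonable. Fit a separate plateau for each condition, with Soxhlet content only as a reference, because weaker conditions can level off lower. They can also keep rising and nearly catch up, so check whether your curves converge before sharing a plateau. Straight curves can't define one, so don't extrapolate them.

Should the committee insist on a mechanism, Sovová's 1994 model has an analytical solution you could fit to the bent curves, estimating porosity from bulk density and a literature particle density. Leave that until the main analysis is written, which should take about two weeks.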